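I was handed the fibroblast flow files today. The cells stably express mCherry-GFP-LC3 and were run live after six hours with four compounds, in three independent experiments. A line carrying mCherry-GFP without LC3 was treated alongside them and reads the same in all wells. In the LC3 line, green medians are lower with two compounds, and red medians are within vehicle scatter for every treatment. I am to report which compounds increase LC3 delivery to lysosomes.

The red half of this reporter survives the acid that quenches GFP, but it can still be digested. When that happens quickly, both signals sink and their ratio hides much of the response. In that case I would score green and red losses individually, correcting each against the line without LC3.

Here, though, red stays at vehicle levels under every treatment. There is no shared decline for division to cancel, and the comparison line shows no nonspecific effect on either colour. The usual per-cell ratio is appropriate, and it will reduce the noise from unequal expression. My steps are as follows.

1. I will gate live, single, reporter-positive cells identically across samples, using the same compensation and excluding saturated events.
2. I will divide GFP by mCherry for each cell and take the median for each well.
3. I will divide that median by the vehicle value from the same plate. A result below one means more delivery to acidic compartments.
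4. I will summarise each independent experiment separately, and call a candidate only when its decrease consistently exceeds vehicle variation. Individual cells will not count as replicates.
5. I will request a dose series for the candidates, including bafilomycin A1 wells, where the decrease should largely disappear.
6. I will ask for LC3 immunoblots with and without bafilomycin before describing any compound as increasing complete flux.

My report will stick to delivery, since these files give no evidence of extra reporter degradation at six hours. Whether mCherry falls this early seems to depend on the lab and the cell line, so I cannot assume it will stay put next time. Whenever we change the dose, duration or medium, I will look at the red medians again before dividing. For the present files that check is already satisfied, and I can start gating.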